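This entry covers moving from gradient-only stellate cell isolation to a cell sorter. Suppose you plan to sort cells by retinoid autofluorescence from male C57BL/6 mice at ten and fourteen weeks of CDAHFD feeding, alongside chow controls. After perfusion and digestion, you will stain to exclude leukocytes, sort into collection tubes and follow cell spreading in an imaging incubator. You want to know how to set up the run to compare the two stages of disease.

Most people would clean the sorter and rely on their usual sterile buffers. Keep the cleaning, but expect it to fall short. CDAHFD stellate preparations consistently end up with bacteria when no antibiotics are used, despite care that keeps chow samples clean, and sorting does not sterilize a sample. The problem is known from one facility, with gut origin and entry during processing both still possible.

Sterilize the perfusion line, filter-sterilize the enzymes and run the EGTA without additions. Then include penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) throughout the digestion, wash, gradient, staining and sorting buffers. Match this at both time points and in the chow controls, since the drugs cannot be assumed to have no effect on the cells.

Is this certain to work? No. It reduces contamination, but a treated preparation can still contain bacteria. Examine the sorted cells under a microscope, review the cultures every day and discard any with bacterial growth. Build the antibiotics into the protocol from the first sort.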